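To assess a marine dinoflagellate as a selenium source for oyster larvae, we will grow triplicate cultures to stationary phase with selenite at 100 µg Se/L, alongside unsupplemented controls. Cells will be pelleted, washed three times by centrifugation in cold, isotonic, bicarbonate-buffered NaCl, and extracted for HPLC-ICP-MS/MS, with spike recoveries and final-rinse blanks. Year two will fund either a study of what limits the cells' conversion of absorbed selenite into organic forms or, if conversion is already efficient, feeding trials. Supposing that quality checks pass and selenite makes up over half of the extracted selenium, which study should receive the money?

A selenite majority would seem to mean that cells absorb it faster than they convert it, but that assumes the selenite was inside them. The medium holds 100 µg Se per litre. If a litre yields roughly 100 mg of dry cells containing a few to ten µg Se per gram, the cellular pool is at most about 1 µg. Carrying down just one percent of the dose could therefore dominate the extract.

Dissolved carryover won't do it, since three washes dilute it enormously and the final rinse is checked. Conversion of organic selenium back to selenite during extraction should show in species-specific spike recoveries. Solids are harder to dismiss. The dose is about 1.3 µM, while common seawater media contain around 12 µM iron, some of which precipitates as oxyhydroxides that bind selenite strongly. Dense cultures can also exceed pH 9, encouraging calcium carbonate and magnesium-rich precipitates that can trap it.

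Those minerals would pellet with the cells or coat them, and cold bicarbonate-buffered saline would leave much of that material intact. Selenite could stay bound through a clean final rinse, then emerge during extraction with excellent spike recovery. Unsupplemented controls have no added selenite to bind, so they wouldn't expose this. I can't be sure it happens here, but the amount required is small enough that I wouldn't read the result as poor conversion.

I would commit the money to neither study on that result alone. First, split a harvest and compare the saline wash with an isotonic oxalate and EDTA wash that dissolves minerals while keeping cells intact. Alongside it, process cell-free selenite medium aged and raised to the harvest pH. If the selenite proves external and the remaining selenium is mostly organic, fund the feeding trials. Fund the conversion study only if selenite still dominates in the cleaned cells.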